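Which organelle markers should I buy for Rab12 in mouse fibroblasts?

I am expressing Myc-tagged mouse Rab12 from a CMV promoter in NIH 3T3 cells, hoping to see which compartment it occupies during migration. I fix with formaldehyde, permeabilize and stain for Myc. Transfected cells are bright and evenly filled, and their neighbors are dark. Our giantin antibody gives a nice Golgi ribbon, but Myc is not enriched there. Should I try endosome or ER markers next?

The telling detail is the even fill in cells that were fixed intact. Overexpressed Rab12 has a cytosolic population that can drown out its Golgi population, regardless of which end is tagged. Once crosslinked, it will not leave with detergent, and new markers will not help you see through it. Let it escape while the cells are still unfixed.

1. Make a buffer of 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, plus a 5× version. Chill both.
2. About a day after transfection, gently rinse the living cells twice in 1×.
3. Apply 40 µg/mL digitonin in 1× for 5 minutes on ice. This is the key step, since it perforates the cholesterol-rich cell surface and mostly spares organelles.
4. Rinse once in 1×, leave in 5× for 5 minutes, and rinse once more in 1×.
5. Fix for 15 minutes in 4% paraformaldehyde and wash with PBS.
6. Block for 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine.
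7. Stain for Myc and giantin, followed by your secondaries.

The recipe rests on qualitative HeLa images, and experience elsewhere is mixed, so validate it in your fibroblasts. Carry along unextracted, untransfected and soluble GFP coverslips. You want cytoplasmic GFP gone, the ribbon intact and Myc confined to transfected cells. Lingering GFP calls for more digitonin or longer exposure, while lifting cells or distorted ribbons call for less. If Myc vanishes, replace the 5× soak with 1×, since salt can dislodge loosely bound protein and that soak has not been shown to be essential.

You will see only what resists extraction, so you cannot rule out other sites or infer the membrane-bound fraction in a living cell.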